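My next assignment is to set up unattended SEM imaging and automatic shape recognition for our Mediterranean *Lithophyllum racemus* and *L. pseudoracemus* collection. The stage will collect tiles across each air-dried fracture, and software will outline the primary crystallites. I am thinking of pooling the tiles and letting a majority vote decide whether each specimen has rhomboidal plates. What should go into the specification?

The vote has to go. In these species, a single thallus has tidy rhomboids in its hypothallus but irregular forms through its perithallus and often its epithallus. If most tiles land on perithallus, they could outvote perfectly good plates. I need every tile tagged by tissue.

I also need to see whether our collection behaves this way, given that results aren't consistent across laboratories. For a few identified thalli, I'll acquire walls between neighbouring filaments from all three tissues, without changing fracture or magnification. I'll grade them by eye with the tags withheld, then compare the share showing clear rhomboids.

The software should assess only face-on crystallites in the outer wall layer. Otherwise it will mix plate edges with the radial rods further in.

Epithallus and meristem will remain the default, and clear rhomboids there will settle the call. Using hypothallus as a fallback is worth a try, although it isn't a validated classification method. I'll have the program flag unclear specimens, and I'll search their hypothallus myself before releasing a negative.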